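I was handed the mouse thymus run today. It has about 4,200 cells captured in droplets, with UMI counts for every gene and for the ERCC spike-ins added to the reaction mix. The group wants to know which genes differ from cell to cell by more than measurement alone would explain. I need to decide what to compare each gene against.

My instinct is to fit the ERCCs, but they can be far noisier than endogenous transcripts, so I would bury real variation. Endogenous technical noise is nearly Poisson once depth is accounted for, which means I can calculate it.

I'll drop the ERCCs, then total each cell's counts, N. For a gene with counts k across n cells, I need M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Noise predicts V = M, so I'll rank by V/M. Labs disagree on how well this holds, so I'll check that my weak genes sit near one.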